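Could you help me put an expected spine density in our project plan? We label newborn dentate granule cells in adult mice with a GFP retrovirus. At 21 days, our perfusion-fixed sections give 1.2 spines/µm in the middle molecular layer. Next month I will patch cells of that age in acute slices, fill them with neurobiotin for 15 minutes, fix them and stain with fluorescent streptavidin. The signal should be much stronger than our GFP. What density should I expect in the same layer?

Counts from filled cells record the spines that remain after cutting, incubation, whole-cell access and immersion fixation. In immature granule cells, that sequence can leave density about 45% below the perfused value, even with intense staining. Retraction of new spines is a possible but unproven cause. The spine gains known from sliced CA1 concern unpatched cells of another type and should not guide your forecast.

1. Enter 1.2 × 0.56, or about 0.67 spines/µm, in your plan.
2. Give a range of at least 0.5 to 0.9, corresponding to factors of 0.4 to 0.75. The evidence is sparse, and your protocol could fall outside it.
3. Run a pilot with constant slice age, filling time and fixation. Divide its filled mean by the matched perfused mean and use that factor thereafter.
4. Image unpatched GFP cells in those slices too, keeping the marker and brightness comparable. A shortfall against perfused tissue implicates slicing or fixation, while an extra shortfall in filled cells implicates patching or filling.

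Give any later treatment its own filled controls, and report the two preparations separately.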